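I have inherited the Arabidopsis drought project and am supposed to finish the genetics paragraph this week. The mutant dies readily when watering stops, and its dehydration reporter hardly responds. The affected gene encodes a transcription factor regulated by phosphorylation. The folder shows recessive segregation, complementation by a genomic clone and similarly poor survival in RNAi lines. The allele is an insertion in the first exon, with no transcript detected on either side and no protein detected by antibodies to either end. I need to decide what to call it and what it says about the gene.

The missing transcript and protein are what matter here. Both ends of the gene have been checked, so I have no sign of even a truncated product that could sit on target promoters.

I would be more cautious with a missense allele that still made protein. A factor that normally switches from repressor to activator can get stuck in the first state, and such a plant might still show recessive inheritance, complementation and the same poor survival as an RNAi line. I would then silence the gene in the mutant and look for the reporter to come back. In this plant there is nothing to silence, so that experiment would not help me classify it.

I can therefore read the evidence in the ordinary way. Complementation ties the defect to this gene, and the RNAi lines agree. I will describe a recessive loss-of-function allele, apparently null, and say that the factor is required for normal reporter induction and drought survival. The expression data can go beside the complementation figure.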